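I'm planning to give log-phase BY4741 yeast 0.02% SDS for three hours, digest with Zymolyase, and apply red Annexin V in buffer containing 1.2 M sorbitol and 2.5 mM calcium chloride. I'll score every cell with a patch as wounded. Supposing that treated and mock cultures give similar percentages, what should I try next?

Best answer: Most people would ask whether the probe has enough calcium to bind, but your buffer supplies the standard amount.

I'd look instead at equating every positive with one cause, since anything else that triggers a test swells its total. The Legiolert water test, for instance, overcounts Legionella when other bacteria cloud its wells. Your extra positives would be bud scars, which expose phosphatidylserine without any stress. A mother that already stains can't become positive twice, so new wounds can go unnoticed.

Add Calcofluor white and take two-channel stacks. Disregard patches on chitin rings and count cells with any others, including those on chitin spots, where wounds lie. Then give undigested cells DAPI for 15 minutes with nothing, SDS, 20 mM EGTA, or both. Calcium-dependent resealing appears to hide most wounds, so expect roughly a tenth to stain with SDS alone and most to stain with both.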